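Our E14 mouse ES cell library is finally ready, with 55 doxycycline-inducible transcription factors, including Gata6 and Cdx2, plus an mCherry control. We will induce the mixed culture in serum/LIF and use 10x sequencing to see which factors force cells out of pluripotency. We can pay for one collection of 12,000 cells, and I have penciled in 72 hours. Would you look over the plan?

Allowing three days to overcome LIF is customary, but it selectively strips out the strongest hits. Powerful factors shift the transcriptome within 12–24 hours. Afterward their cells cycle more slowly and die more often while the rest keep expanding. At one doubling lost per day, only an eighth of their representation remains at 72 hours, although their barcodes may still appear. Move your collection to about 24 hours. That timing is not widely validated, so first induce Gata6 and Cdx2 separately and confirm that markers respond by then.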